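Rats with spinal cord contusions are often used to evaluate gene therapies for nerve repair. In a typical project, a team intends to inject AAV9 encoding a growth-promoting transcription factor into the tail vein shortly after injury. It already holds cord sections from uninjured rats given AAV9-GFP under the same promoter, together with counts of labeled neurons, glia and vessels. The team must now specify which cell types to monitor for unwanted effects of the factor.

Map expression with the therapeutic vector itself in contused rats, using the intended dose, route and timing. A blood-borne vector meets endothelium first, and injury changes that barrier. The cargo may also change the cells that express it. Healthy reporter tissue captures neither influence, so it could direct safety monitoring toward the wrong cells.

Include injured and uninjured reporter groups to separate these influences. Sample near days 3 and 7 and at the endpoint, since early expression can disappear. Co-stain the tag and cargo protein with CD31, NeuN, GFAP, Iba1 and Olig2, adding independent lineage tracing if the factor might change cell identity. Report both densities and percentages for the lesion, its border and distant cord. Before dropping an unlabeled population from monitoring, test it for cargo RNA and vector genomes.

With PHP.eB in mouse stroke, cargo can shift the endothelial share of labeled cells by more than tenfold. That evidence is narrow and does not establish the size or direction of any shift in rat cord. Comparing the two injured groups supplies that answer.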